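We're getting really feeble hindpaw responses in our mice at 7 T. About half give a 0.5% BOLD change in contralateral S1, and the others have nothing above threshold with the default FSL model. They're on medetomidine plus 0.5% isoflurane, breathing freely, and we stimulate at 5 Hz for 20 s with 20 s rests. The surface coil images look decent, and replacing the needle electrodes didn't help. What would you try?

My best bet is the animals' anaesthetic and physiological state, made worse by a model built for humans. I'd check the model first, since that needs no new mice.

Extract the average time course from an anatomical hindpaw S1 ROI in every animal. FSL's default HRF peaks at about 5 to 6 s, whereas the mouse response is faster and can fade during a 20 s block. Refit with an FIR model or an HRF peaking around 2 to 3 s, and check that smoothing suits your voxel scaling. If the nonresponders show an early peak, analysis is much of the problem. If they're flat, work through these:

- Stabilise the physiology. Freely breathing mice readily become hypercapnic or cold, which blunts BOLD. Hold them at 36.5 to 37.5 °C with saturation above 95% on about 30% oxygen, and compare breathing records between responders and nonresponders.
- Standardise the sedation. A common regimen is 0.05 mg/kg medetomidine followed by 0.1 mg/kg/h intravenously, with doses halved for dexmedetomidine. Keep induction brief, wait a consistent 30 to 40 minutes after the bolus, and try 0.3% isoflurane if they stay settled, since it dilates vessels and suppresses responses.
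- Titrate the stimulus. Try 0.5 to 1 mA constant current with 0.3 to 0.5 ms pulses, confirming a small toe twitch. Widespread bilateral responses suggest you've reached arousal or pain.
- Allow more recovery. I'd use 10 s on and 40 s off, with 15 to 20 blocks across runs, a 1 s TR and a TE around 15 to 20 ms.

A brief 5% CO2 challenge at the end helps separate the causes. Little BOLD change points to vascular state or acquisition, while a good response points to stimulation or sedation depth.

If it stays unreliable, move to intubation and ventilation, or try ketamine with xylazine. Responses of 0.5 to 1% are normal for mice at 7 T, so aim for consistency across animals more than a bigger peak.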